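A microscopist would naturally assume that warmth improves a slow neuron stain by speeding its entry. Yet unfixed, thawed brain digests itself when warm, probably before the stain gets there, and far fewer neurons appear.

Similarly, opening worms by warm enzymatic digestion seems harmless because RNA yield is normal. The RNA is nevertheless fragmented, probably by nucleases not yet inactivated. In each case the specimen stays active throughout a step regarded as mere waiting.

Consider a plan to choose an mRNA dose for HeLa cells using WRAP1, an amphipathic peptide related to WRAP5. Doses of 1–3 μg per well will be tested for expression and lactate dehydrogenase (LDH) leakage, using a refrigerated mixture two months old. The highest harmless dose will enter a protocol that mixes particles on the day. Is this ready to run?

The test material has a long wait that the final material lacks, and components left in contact need not remain as they began. The refrigerator corresponds to the staining jar, although the suspected change is redistribution of free peptide, without digestion. The chosen dose could prove too high.

With WRAP5, modest evidence shows that a dose causing about 20% LDH release or more when fresh causes very little after 30–90 days mixed at 4 °C, while still expressing well. WRAP1 needs its own check. Run every dose both fresh and aged on the same plate. If ageing lowers leakage and preserves adequate expression, write that storage period into the protocol.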